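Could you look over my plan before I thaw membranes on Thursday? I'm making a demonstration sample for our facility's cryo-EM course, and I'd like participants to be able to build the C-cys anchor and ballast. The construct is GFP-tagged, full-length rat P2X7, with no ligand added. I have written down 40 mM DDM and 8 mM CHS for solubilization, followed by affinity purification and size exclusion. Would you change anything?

Go ahead as written. I would raise CHS to about 17 mM for human P2X7, whose cytoplasmic domains fade from the map when sterol is scarce, even though the rest reconstructs well. You are using the rat ortholog, and 8 mM is enough for it.

On Thursday, solubilize in your planned mixture for 90 minutes and centrifuge at 186,000 × g for an hour, keeping everything at 4 °C. Run both columns in your normal buffers, confirm intact protein on a gel, and process a short screening dataset before the course.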